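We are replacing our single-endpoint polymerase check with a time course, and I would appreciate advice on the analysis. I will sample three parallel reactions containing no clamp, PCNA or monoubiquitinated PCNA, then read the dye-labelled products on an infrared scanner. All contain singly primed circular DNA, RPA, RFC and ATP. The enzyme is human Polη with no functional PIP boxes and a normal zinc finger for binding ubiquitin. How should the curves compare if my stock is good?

Both clamp curves should lie below the clamp-free curve before it levels off. Do not require overlapping curves or a boost from ubiquitin, because either test would throw out a sound stock. The loaded clamp is thought to impede access to the primer, and the zinc finger only helps when a PIP box remains.

At each time, calculate the fraction of primers longer than a fixed cutoff. Choose times when the clamp-free signal is strong but still rising, since late samples can hide inhibition. Divide each clamp fraction by the clamp-free fraction from the same time, and look for two ratios below one.

Compare the clamp-free curve with a reference stock to judge catalysis, and run wild type alongside to show that the clamps load and stimulate. Overlapping mutant curves call for loading and saturation checks, while faster extension with clamp suggests the wrong protein or a contaminating polymerase.

This expectation comes from limited qualitative gel evidence. Include a point at 10 minutes at 30°C, and set tolerances from repeated time courses with verified enzyme.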